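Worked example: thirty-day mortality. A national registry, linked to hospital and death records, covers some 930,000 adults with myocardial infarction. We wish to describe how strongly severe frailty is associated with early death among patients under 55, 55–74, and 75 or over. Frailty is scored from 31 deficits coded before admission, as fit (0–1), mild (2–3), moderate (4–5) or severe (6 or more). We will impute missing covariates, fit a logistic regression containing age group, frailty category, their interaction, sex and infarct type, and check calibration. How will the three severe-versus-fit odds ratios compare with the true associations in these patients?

The first thing I would consider is the banding. Age and frailty vary within each category, so severely frail patients over 75 may be older than their fit comparators, and "six or more deficits" may mean a heavier burden in the old than in the young. Different cut-points would therefore give somewhat different odds ratios. That would matter if you were claiming an interaction at exact ages and deficit counts. However, you are describing these particular groups, and the interaction terms give each its own contrast. Their composition is part of what you are describing.

Severe frailty is also uncommon under 55, which could leave too few deaths for a stable estimate. Appreciable sparse-data bias would need that cell to hold only a handful. As a rough illustration, if 150,000 patients are under 55 and 0.5% are severely frail, 10% mortality would give 75 deaths. That widens the interval but introduces little bias.

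Imputation could weaken the interaction if it ignored it and much of the relevant information were missing. Here age, coded frailty and linked deaths should be nearly complete, leaving little room for distortion, particularly if the imputation includes the outcome and interaction.

I would expect all three odds ratios to be close to the true severe-versus-fit associations in these patients, conditional on sex and infarct type, with the under-55 estimate the least precise. Go ahead as planned, and report absolute mortality alongside them, since odds ratios exceed risk ratios noticeably when death is common, as in the oldest group.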